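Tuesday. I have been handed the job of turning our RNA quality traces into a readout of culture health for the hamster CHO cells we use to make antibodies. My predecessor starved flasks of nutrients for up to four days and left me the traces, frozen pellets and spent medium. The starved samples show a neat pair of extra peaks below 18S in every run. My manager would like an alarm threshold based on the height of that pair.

I should send the saved pellets and medium for Mycoplasma PCR before I set any threshold. The neatness is what bothers me. With chemotherapy, clean cells usually break their rRNA into a broad spread of sizes, and infection can turn that into a few crisp peaks. If that is happening here, my alarm could stay silent while a clean culture died.

Does seeing the pair in every run help? It doesn't if every run came from one bank. Normal traces from fed flasks wouldn't clear the bank either.

I don't know that starved hamster cells behave this way, as the evidence on infection is thin, and apoptosis could explain the pair. For now I'll log it as possibly due to contamination.

If the PCR is positive, I'll redo the time course with a verified clean bank, extracting fed controls alongside. A smear in place of the pair would implicate infection.

For the readout, I'll divide all abnormal area, smear included, by the combined 28S and 18S areas, keep the boundaries fixed, and normalize to fed controls. I'll check it against cell counts and regrowth, since a low score can't guarantee survival.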